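A histidine-tagged protein fused to a positively charged peptide can be fully soluble and still pour through a nickel column. Its tag is possibly hidden, although clumping or sticking to host proteins could also be responsible. Overnight treatment with mild detergent improves capture. In general, having a binding site does not guarantee that a partner can get at it.

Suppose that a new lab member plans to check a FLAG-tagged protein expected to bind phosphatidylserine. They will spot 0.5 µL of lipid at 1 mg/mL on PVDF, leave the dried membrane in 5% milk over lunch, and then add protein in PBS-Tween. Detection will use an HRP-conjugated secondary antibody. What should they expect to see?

The lipid head group, like the tag, is a small feature that must be exposed to work. Milk proteins arriving ahead of the test protein probably cover it. The spot may therefore be weak or missing even with a good preparation, which could be needlessly discarded. Extra detergent is not the remedy here, because the suspected covering comes from a step that we can simply rearrange. Block and bind at the same time, as follows.

1. Dry the spotted membrane for 30–60 minutes, including a solvent spot and a nonbinding lipid.
2. Prepare fresh 5% skimmed milk in PBS with 0.1% Tween 20, and mix in the protein at 1–5 µg/mL.
3. Place the dry membrane directly in this mixture, with no earlier blocking.
4. Rock for 1.5 hours at room temperature, then wash four times for 10 minutes each in PBS-Tween before adding antibodies.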